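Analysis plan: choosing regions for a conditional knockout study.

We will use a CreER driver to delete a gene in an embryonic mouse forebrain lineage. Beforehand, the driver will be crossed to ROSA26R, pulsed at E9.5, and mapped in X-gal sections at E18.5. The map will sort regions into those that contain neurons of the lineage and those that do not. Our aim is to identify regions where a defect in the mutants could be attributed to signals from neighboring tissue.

No region will be treated as outside the lineage until Cre timing and efficiency have been checked and a neuronal reporter has also left it unlabeled. A region can be X-gal negative and still receive neurons from the traced progenitors. Sorting on that stain alone could lead us to blame outside signals for a defect in the lineage's own cells.

Induction will be settled first, because ROSA26R labels most adult forebrain neurons when the driver is suitable. We will compare E8.5, E9.5 and E10.5 pulses and confirm that Cre acts before the relevant neurons are produced. Cre in situ hybridization and uninduced controls will test for ectopic and leaky activity. If recombination is weak, we will try removing any remaining neomycin cassette. The knockout will use the schedule chosen here.

Laboratories disagree on how fully ROSA26R marks neurons, so we will assess it in our material. Sections from several animals and a Cre-negative control will be immunostained for β-gal and a neuronal marker in each candidate region and one established target. Cre-dependent double labeling will disqualify a candidate. Weak target labeling will prompt further work on induction, whereas strong target labeling will only advance candidates to the next stage.

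In that stage, the driver will be crossed separately to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which on limited evidence detects some neurons that ROSA26R does not. Dosing, age and section levels will be matched. Given the mosaicism of CreER, only discrepancies that recur across animals and litters will be ascribed to the reporter. Progenitor zones will be scored from ROSA26R, since Tau misses them.

Regions reproducibly labeled by either reporter will be analyzed as potentially containing mutant cells. Those negative in both will be recorded as having no detected contribution under the stated driver, timing and reporters, and will go forward to the signaling experiments.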